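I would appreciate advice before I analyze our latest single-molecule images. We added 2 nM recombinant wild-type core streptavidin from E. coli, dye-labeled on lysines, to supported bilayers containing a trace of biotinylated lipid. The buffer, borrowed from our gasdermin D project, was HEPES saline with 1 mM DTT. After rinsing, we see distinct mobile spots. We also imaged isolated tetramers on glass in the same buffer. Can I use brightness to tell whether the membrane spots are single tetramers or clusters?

The detail that matters is that wild-type core streptavidin has no cysteines. It has no disulfide to reduce and no site for S-acylation, and it holds your membrane by binding biotin.

Your buffer would worry me for nanomolar gasdermin D, whose cysteines support assembly and can be acylated even in bacteria. There, 1 mM reductant can leave far fewer bound spots. Findings vary between labs, so anyone on that project should check density with and without DTT before sizing anything. Your protein lacks that chemistry, so analyze the images you have.

Subtract local background and measure each spot in the first frames, before much bleaching occurs. Treat the isolated tetramers identically, with matching illumination. Lysine labeling gives a variable number of dyes, so use their whole brightness distribution as your reference, and allow for unlabeled molecules. A matching distribution on the bilayer supports single tetramers. An excess of brighter spots that stay together as they move supports clusters. Report the spots per area too, so readers can judge chance overlap.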